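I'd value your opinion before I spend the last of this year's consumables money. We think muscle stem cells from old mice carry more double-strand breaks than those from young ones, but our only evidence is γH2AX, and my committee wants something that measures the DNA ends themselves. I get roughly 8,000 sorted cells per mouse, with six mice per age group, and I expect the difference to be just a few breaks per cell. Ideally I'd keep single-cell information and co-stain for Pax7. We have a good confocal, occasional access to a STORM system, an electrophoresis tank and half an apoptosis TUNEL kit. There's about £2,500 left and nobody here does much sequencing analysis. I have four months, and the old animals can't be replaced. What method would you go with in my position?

I'd use DI-PLA (DNA damage in situ ligation followed by proximity ligation assay) on your confocal. You blunt the ends in fixed cells, ligate on a biotinylated hairpin, and detect its proximity to 53BP1 or γH2AX. It gives bright, countable spots per cell, favours double-strand ends and needs no sequencing. It still depends on a damage marker, so choose 53BP1 for independence from your existing evidence, and check that this satisfies your committee before ordering.

Allow roughly £1,500 for PLA reagents, linker, enzymes and antibodies, subject to quotes, and hold the rest back. Small wells keep reagent use down. Attach about 2,000 cells per coated well and fix promptly in 4% formaldehyde for 10 minutes, since cultured satellite cells activate and repair. Sort young and old mice together, and keep a spare well from each.

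Spend the first six weeks on myoblasts and spare young cells. Run 0, 0.25, 0.5 and 1 Gy, or a bleomycin titration, with no-ligase and single-antibody controls. One gray gives roughly 20 to 40 breaks, so the lowest dose approaches your expected difference, and I wouldn't touch the old mice until you can resolve it. Work out Pax7 staining now too: the usual antibody is a mouse monoclonal that anti-mouse PLA probes will recognise, so add a directly conjugated version after the PLA.

Count 150 to 200 Pax7-positive nuclei per mouse, blind, and do the statistics with six animals per group. Report relative differences, because not every break gives a spot.

If the pilot fails, use TdT with BrdUTP and antibody detection, scoring spots that coincide with 53BP1, since TdT also labels nicks. Your kit's enzyme may serve if it's still active, and STORM could help with faint spots. I'd skip the standard apoptosis protocol and neutral comets, as neither is likely to resolve a few breaks per cell.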